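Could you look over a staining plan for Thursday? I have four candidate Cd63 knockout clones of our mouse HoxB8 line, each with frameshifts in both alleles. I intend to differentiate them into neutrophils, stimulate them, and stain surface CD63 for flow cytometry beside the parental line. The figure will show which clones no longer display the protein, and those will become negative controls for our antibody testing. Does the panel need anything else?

Compare each clone's live cells with an isotype control, checking that stimulated parental cells stain brightly.

You would need more if CD63 stood for granule release. Some signaling knockouts lower its resting level, and it can persist when the *Yersinia* effector YopH blocks myeloperoxidase release, although that comparison involves separate assays at unequal doses. Release claims therefore call for individual unstimulated baselines and myeloperoxidase from the same wells.

Your question concerns the CD63 protein itself, which the antibody detects directly. Run the panel as planned and keep the clones that stain at background.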